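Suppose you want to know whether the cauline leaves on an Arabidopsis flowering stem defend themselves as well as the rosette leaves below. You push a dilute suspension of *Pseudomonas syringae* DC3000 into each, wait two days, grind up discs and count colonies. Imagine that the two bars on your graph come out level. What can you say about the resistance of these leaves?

You can say surprisingly little, because a colony count reflects both the plant's defenses and the bacterium's ability to disable them. DC3000 makes coronatine, a jasmonate mimic that weakens salicylic acid responses. If one tissue's advantage lies in those responses, your probe may erase the very thing you came to measure. That is the likely reason young and mature rosette leaves can look alike with wild type, although a mutant lacking coronatine multiplies further in the young ones.

So you need four bars. Infiltrate both leaf types with the parent, and both with an established coronatine-deficient mutant. Make sure the starting populations agree, and count again at 48 hours. Work out the gap between leaf types in mean log CFU per square centimetre, then test whether that gap depends on strain. If it opens only with the mutant, the leaves with fewer bacteria have resistance that the wild type overcomes.

Laboratories disagree about the age effect, and extending it to stem leaves is only plausible. Your four bars are how you find out.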